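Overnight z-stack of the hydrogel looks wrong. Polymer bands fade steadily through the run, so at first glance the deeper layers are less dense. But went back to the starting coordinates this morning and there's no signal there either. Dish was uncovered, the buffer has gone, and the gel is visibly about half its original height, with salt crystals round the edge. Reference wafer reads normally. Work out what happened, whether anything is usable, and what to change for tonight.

The gel almost certainly dried out and shrank away from the focus. The buffer evaporated, leaving the salt, and the surface sank until my starting coordinates were in air. The normal wafer reading clears the instrument, and a real density gradient wouldn't explain losing signal at the starting point. To confirm, I'll focus down to the new surface, where the polymer bands should return, probably stronger than before.

The stack is unusable as a density profile because depth, time and hydration all changed together. The earliest spectra may serve for band assignments if their polymer-to-water ratio matches fresh gel. I could reswell this piece for a practice run, but drying may have changed its network, so tonight needs a fresh one.

I'll equilibrate the new gel in buffer, anchor it gently and seal it, fully submerged, under a coverslip with a spacer and vacuum grease. A water immersion objective corrected for the coverslip will limit signal loss with depth, but its droplet also evaporates, so it needs a water feed or immersion oil with water's refractive index. With a dipping objective, I'll use a deep buffer reservoir and a loose Parafilm cover around the barrel instead. This afternoon I can test the seal by weighing the chamber a few hours apart.

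After an hour's settling on the stage, I'll record the surface position and take a quick, coarse stack for comparison. The main run will start about 50 µm above the gel, visit depths in shuffled order if possible, and revisit one reference depth every half hour. Including the water band near 3400 cm⁻¹, or 1640 if that is out of range, lets me normalise out most optical losses.

If the surface and reference signal hold until morning, I can trust the profile. If I can't get a good seal today, I'll run shorter, attended stacks and top up with pure water to keep the salt concentration steady.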